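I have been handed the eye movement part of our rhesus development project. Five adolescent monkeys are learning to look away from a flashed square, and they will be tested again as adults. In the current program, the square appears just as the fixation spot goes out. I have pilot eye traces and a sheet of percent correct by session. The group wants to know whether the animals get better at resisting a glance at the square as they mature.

A higher adult score could mean weaker reflexive capture, fewer rule lapses or simply later responses. Capture peaks in saccades launched about 100 ms after the cue, and our program will rarely produce those, so I must change it before the animals grow up.

Fixation offset will be the go signal, with movement allowed even before the square appears. I will mix gaps of 100 ms, occasionally 200 ms, with zero-gap and overlap trials, and keep the fast guesses. I need several thousand trials per monkey at each age, collected after performance stabilizes.

For each monkey and age, I will plot correct / (correct + errors) against saccade onset minus cue onset in sliding 30 ms bins. My main score is the time at which accuracy climbs to 75%. The dip below 50% measures capture, and one minus plateau accuracy gives lapses.

Findings differ among labs, and people in non-urgent tasks often make reflex-like errors as late as 160–250 ms. I will therefore check where each of our curves dips and flattens before choosing lapse windows.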